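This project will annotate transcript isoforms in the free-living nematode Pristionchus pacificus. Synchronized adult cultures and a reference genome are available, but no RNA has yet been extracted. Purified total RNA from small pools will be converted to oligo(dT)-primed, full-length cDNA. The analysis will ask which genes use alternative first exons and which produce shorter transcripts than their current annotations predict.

Only samples bead-milled without predigestion will enter the analysis. In C. elegans, warm detergent and proteinase K lysis can degrade RNA with no loss of yield, regardless of later shearing. Here such breakage would remove first exons from the cDNA and could pass for short isoforms. Concentration alone will therefore never qualify a sample.

Because the benefit is not established for this species, we will first pilot three pools of roughly 30 adults. Washed worms will enter 350 µL RLT with 1% beta-mercaptoethanol and a 5 mm steel bead, followed immediately by two room-temperature milling periods of 2 minutes at 20–30 Hz. After a 3-minute full-speed spin, supernatants will receive an equal volume of 70% ethanol and undergo silica purification.

We will record fluorometric yield and electrophoretic integrity separately, requiring distinct ribosomal peaks and an RNA Quality Number of at least 8. Low recovery will prompt longer milling, while poor integrity will prompt faster, cooler handling. Libraries with shortened cDNA and widespread 3′ bias will be flagged before any isoforms are called.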